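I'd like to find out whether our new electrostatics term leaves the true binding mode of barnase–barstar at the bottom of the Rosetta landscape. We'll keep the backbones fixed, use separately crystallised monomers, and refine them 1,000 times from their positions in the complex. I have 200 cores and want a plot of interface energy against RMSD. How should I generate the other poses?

Notice that you are telling the program where one minimum is and asking it to locate all the others. A comparison like that is only as demanding as the search. If each attempt remains close to its origin, good rivals go unseen and the known answer looks better than it deserves.

Your reference gets that head start. Competing barstar placements must fall within about 3–4 Å of a funnel before refinement can capture them, so weak sampling could lead you to approve a term that actually prefers the wrong interface.

Standard random-start docking can overlook such deeper funnels even with 100,000 decoys. Polishing its best clusters or comparing halves of the run tells you nothing about places it never reached. Generate your competitors by low-resolution, rigid-body replica exchange.

Pick three temperatures from a pilot, with the coldest mostly bound, the hottest mostly unbound and about 25% of swaps accepted. Restrain the partners from drifting apart. Run four independent simulations of five million steps, swapping and saving every 1,000. Discard the hottest level and interchain scores above +10, and refine the remainder with your reference protocol. Give the term a provisional pass only if the runs converge and the native basin is still clearly deepest.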